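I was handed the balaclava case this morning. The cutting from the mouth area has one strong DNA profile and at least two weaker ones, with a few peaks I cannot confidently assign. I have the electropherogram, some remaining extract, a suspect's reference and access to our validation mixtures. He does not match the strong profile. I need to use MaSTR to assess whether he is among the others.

My question is whether he contributed at all, so I need a likelihood ratio (LR) that allows any position while keeping him there across the profile. For N unrelated unknowns, that is:

Overall LR = (1/N) × Σᵢ Πₗ LR(i,l)

Here i is his position and l is the locus. I must look past its "sub-sub-source" label. The Simple LR carries the more inviting "sub-source" label, but loses track of position and can be orders of magnitude higher for a minor donor. If my unassigned peaks lead me to add someone who is not there, I should expect Simple to favour including even a stranger. Overall should leave strangers below or near 1.

First, I will confirm both definitions in our installed version and write "Overall LR" into the report template.

Second, I will run our validation mixtures at their true counts, one lower and one higher, recording both statistics for donors and non-donors. The evidence behind this concern is slim and does not extend to relatives, so I need our own measure of the inflation.

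Third, I will put many simulated non-contributors through each model. At most about 1/x should reach an LR of x. Values consistently above 1 will need investigating.

Fourth, I will analyse the balaclava as three and as four people and disclose any conclusion that changes. Too few could falsely exclude him. Too many usually moves a real minor's Overall LR by up to a hundredfold either way, occasionally much more. A steady result for the major donor will not tell me which count is right.

Finally, I will repeat the runs, looking for agreement within about tenfold. If the weak components are at trace level, I will also reamplify the extract, because different dropout can move an LR by many orders of magnitude.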